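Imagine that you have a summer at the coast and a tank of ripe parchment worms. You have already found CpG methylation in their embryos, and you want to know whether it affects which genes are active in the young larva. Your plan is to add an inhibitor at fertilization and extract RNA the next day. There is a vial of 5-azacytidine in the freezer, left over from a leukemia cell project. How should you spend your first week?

Spend it comparing drugs, because cytidine analogs travel badly between species. In the worm Owenia, your freezer drug ruins development without detectably demethylating, decitabine prevents division, and zebularine buys you a few percent. Anemone embryos, Nematostella, tolerate none of them, yet look normal after GSK-3484862 strips most of their methylation. Whether that holds for annelids needs checking. So split at least three crosses among several inhibitors, including 5 µM GSK-3484862 and 10–100 µM zebularine, plus solvent controls. Sequence to measure methylation itself. Then budget enough crosses to detect the drop you actually see in properly patterned larvae.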